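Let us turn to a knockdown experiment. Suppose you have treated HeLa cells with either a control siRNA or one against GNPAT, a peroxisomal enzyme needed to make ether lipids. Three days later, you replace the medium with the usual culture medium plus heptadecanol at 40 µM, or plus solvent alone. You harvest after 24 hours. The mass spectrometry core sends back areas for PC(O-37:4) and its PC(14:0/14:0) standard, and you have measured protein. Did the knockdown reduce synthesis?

Before trusting a phosphatidylcholine peak, ask what the cells were fed. Had you added palmitate, this signal could fall even in normal cells, and it could stay flat in a beta-oxidation mutant whose ether phosphatidylethanolamine had recovered. You would then need PE(O-39:7) as your main readout. But our medium contains no fatty acid supplement. Either marker will reveal a defect, so we use the one we have.

Take the marker's area over the standard's area, multiply by how much standard went in, and divide by milligrams of protein. That gives abundance in arbitrary units. Now take away the solvent-only value, doing this separately for each siRNA. What remains is the net incorporation of your label.

Make the ordinary checks, too. The peak should be strong and should climb with labeling time in control cells, while cells lacking AGPS or PEX1 should incorporate next to nothing. If those checks hold and your knockdown replicates are consistently lower, accept the straightforward reading that silencing GNPAT reduced ether lipid synthesis.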